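When you grade an organ's storage injury by the cells it sheds during machine perfusion, the first effluent can rank the damage backwards. In rat livers stored in University of Wisconsin solution at 4 °C and perfused at 21 °C, hepatocytes make up about an eightfold smaller share of nucleated cells in the first 100 ml after 72 hours of storage than after 24 hours. Sampling that first flush, on the assumption that it carries everything loosened during storage, makes severely injured livers look healthier than moderately injured ones.

One possible explanation is that badly injured hepatocytes either have already lysed or detach only after sustained perfusion. Dilution by other cells or slow washout could also lower the early share. You can correct the ranking without knowing which applies.

Divert the first 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C. Raise pressure to 5 mmHg over 30 minutes, with flow capped at 25 ml/min. In the recirculated perfusate, count whole, nucleated ASGR1-positive cells lacking leukocyte and endothelial markers as presumed hepatocytes. Their share puts the groups in the right order: near zero for fresh livers, about a sixth after 24 hours and about half after 72 hours. This sample differs from the first flush in timing, volume and recirculation, so copy the whole procedure before varying its parts. Report absolute counts too, because part of the rise in share reflects fewer other cells being released.

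To check your own protocol, compare the first and recirculated fractions from a few moderately and severely injured livers, measuring hepatocyte share, absolute count and aspartate aminotransferase (AST). If the early share reverses but the count does not, other cells are diluting it. If both reverse while early AST is higher in the severely injured livers, the early count is missing real injury. In either case, use the recirculated fraction if it restores the order.

Expect wide scatter among moderately injured livers, and use the method to rank groups rather than to predict a single graft's outcome. Don't assume that it carries over to other storage times, warm ischemia, human livers or other perfusion conditions.

The hepatocyte share of the first effluent still clearly separates fresh livers from those stored for 24 hours. But when you grade by hepatocyte share and severe injury is possible, use the perfusate accumulated over the whole recirculation period.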